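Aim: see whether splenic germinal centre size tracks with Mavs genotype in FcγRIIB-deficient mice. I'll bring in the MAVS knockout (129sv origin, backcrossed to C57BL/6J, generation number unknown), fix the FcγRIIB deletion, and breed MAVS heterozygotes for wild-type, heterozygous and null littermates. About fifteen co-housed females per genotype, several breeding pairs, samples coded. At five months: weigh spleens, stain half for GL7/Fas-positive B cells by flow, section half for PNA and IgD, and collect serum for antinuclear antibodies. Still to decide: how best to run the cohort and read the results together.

If I imagine the nulls misleadingly showing smaller germinal centres, what could I have missed? The imported line might carry low TLR7 expression, which would dampen lupus. But Tlr7 is X-linked and Mavs is on chromosome 2. Among littermates from heterozygous parents, that variant or any unlinked regulator segregates independently of Mavs, adding scatter without systematically favouring nulls.

What littermates cannot separate is the 129 DNA flanking the knockout. It would need to contain a strong modifier, which is possible but less likely than an effect of MAVS itself. The best-known 129 autoimmunity interval lies near Fcgr2b on chromosome 1, and fixing that deletion should largely equalise it.

I would therefore run the cohort as planned, mixing genotypes within cages and harvest days. I would make GL7/Fas-positive frequency among B cells the primary measure, estimate numbers per spleen from the weighed portion, and measure PNA-positive, IgD-low area and germinal centre count per section area. I would compare all three genotypes, accounting for litter. Agreement between flow and histology would show that size tracks with Mavs genotype, while antinuclear titres would show whether autoimmunity follows. Spleen weight is supporting evidence, and SNP typing the flanks would help with a later causal claim.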